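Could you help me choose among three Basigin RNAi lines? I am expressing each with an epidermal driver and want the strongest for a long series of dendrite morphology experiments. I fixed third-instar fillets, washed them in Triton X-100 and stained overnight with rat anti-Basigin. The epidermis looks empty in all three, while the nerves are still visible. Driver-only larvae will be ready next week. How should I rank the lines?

Most people would first normalize epidermal intensity to the nerves and pick the lowest ratio. However, even normal epidermis can look empty when fixed before this antibody is applied, while nerves still stain. Your slides cannot establish knockdown. The essential change is to label before fixing.

1. Dissect driver-only larvae and all three RNAi genotypes in one session. Reserve some driver-only fillets for fixed-first and no-primary controls.
2. Cover the live experimental fillets with rat anti-Basigin for 15 minutes at room temperature. Begin at 1:100 in saline, omitting detergent so membranes stay intact.
3. Give them three PBS rinses of 3 minutes each.
4. Transfer immediately to 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
5. Wash, permeabilize and block with Tween-20 buffers. Try 0.3%, though the optimum is not established. This antibody reportedly needs Tween instead of Triton, but that substitution alone will not restore epidermal labeling.
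6. Counterstain with anti-Coracle for septate junctions and anti-HRP for dendrites.
7. Add secondaries, wash and mount, keeping Triton out throughout.
8. Image every group with the same settings.

Inspect the live-labeled driver-only larvae first. You should see epidermal borders and some dendrite segments overlapping Coracle. Adjust the antibody dilution using that epidermal signal, and do not rank anything until it is clearly above background. Check the pattern against a Basigin GFP trap too, since antibodies can cluster proteins on living cells.

Then compare background-subtracted border intensity per larva, avoiding dendrites, where signal might be neuronal. Favor the line with the most consistent loss. The evidence behind this stain is qualitative, so repeat the comparison before trusting small differences. It also misses intracellular pools, so describe your result as loss of accessible surface Basigin.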